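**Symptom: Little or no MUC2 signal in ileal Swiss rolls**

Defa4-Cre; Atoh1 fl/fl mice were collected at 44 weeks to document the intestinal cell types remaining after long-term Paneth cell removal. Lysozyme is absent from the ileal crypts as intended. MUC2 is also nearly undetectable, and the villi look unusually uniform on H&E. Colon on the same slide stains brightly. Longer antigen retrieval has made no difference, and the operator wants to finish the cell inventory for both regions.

**Likely cause**

The goblet cells are probably missing. Predicting the phenotype from the Defa4 promoter alone overlooks a change with age: this cross can progress from Paneth loss to broad small intestinal secretory loss, with the colon spared. The bright colon shows that the stain works. Mutant crypts might accumulate through rare stem cell recombination or reversion of recombined cells, although neither explanation has been tested.

**Action**

1. Stop adjusting retrieval and expand the inventory from the nominal target, Paneth cells, to all Atoh1-dependent lineages.
2. Revise the expected result. At 44 weeks, anticipate an enterocyte-dominated ileum with few or no Paneth, goblet, or enteroendocrine cells. Anticipate colonocytes, goblet cells, enteroendocrine cells, and tuft cells in the colon, where the absence of Paneth cells is normal.
3. Leave ileal tuft cells as an open question until stained. They have an Atoh1-independent route of development.
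4. Stain adjacent sections for lysozyme, MUC2, chromogranin A, and DCLK1. Keep colon on each slide to verify the last three. Record cells per crypt-villus unit in mutants and same-age controls, then repeat at 6–10 weeks. Add intermediate ages if you need to find when the loss widens.
5. Relabel the old cohort as deficient in small intestinal secretory cells if the counts agree. It remains useful for distinguishing the secretory functions of the two regions. Move Paneth-specific questions to young mice that pass the same panel, and confirm the answers by another route. Cre-activated diphtheria toxin A ablation is suitable because dead cells cannot found mutant crypts.

**Cautions**

Support for this pattern is qualitative and limited to animals that also overexpressed TNF. Establish its timing and completeness in your colony, especially if the mice have no inflammation. Do not extend the prediction automatically to other drivers, other floxed genes, or short inducible deletions.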